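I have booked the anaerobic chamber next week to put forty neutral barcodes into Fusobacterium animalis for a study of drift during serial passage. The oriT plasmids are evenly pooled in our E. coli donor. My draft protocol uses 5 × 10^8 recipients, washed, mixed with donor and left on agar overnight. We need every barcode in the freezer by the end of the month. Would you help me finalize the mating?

Your draft would yield only 5 to 50 transconjugants, since untreated efficiency is 10^-8 to 10^-7. Capturing forty barcodes with 95% probability takes 40 × ln(20 × 40), or about 270 independent transconjugants. Budget 3 to 30 billion recipients, with a margin.

Before mixing, hold the recipients alone in 12% (vol/vol) ethanol for 15 minutes and wash them. This can roughly quadruple efficiency, a gain you should not expect from warming to 42°C. Strain coverage is thin, so first run replicate ethanol, heat and untreated matings, and adopt whichever gives the most transconjugants.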